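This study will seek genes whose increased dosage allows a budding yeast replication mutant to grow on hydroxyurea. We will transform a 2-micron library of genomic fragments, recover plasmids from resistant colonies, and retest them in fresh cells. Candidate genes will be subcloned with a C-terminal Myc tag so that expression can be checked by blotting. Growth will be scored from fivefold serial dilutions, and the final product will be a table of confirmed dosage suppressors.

Changing a protein's C-terminus can make a suppressor out of a gene that otherwise has no effect. Because a vector-encoded tail and an epitope tag can each do this, agreement between a library plasmid and a tagged subclone can be misleading. The effect is established for Sgv1 in H3K36R cells on caffeine, and we will check for it among our candidates as follows.

Both insert–vector junctions will be sequenced for every hit. Any reading frame entering the vector will be translated to its first stop, and residues lost and gained will be recorded. Genes lying wholly within an insert raise no junction concern. Truncation will flag a hit without excluding it.

The deciding test for any hit supported by a truncated or tagged gene will use the full-length, untagged gene, with native promoter and 3′ UTR, in the same vector. It will be spotted on the same plates as empty vector, the library plasmid and the Myc subclone. Comparable rescue will count as support for dosage suppression.

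Candidates failing this test will be retained, since differences in insert boundaries or 3′ UTR could explain the failure. We will derive the exact library variant and a full-length version with an unrelated tail from the wild-type clone, keeping promoter and 3′ UTR constant. Rescue by both will establish that altering the terminus causes suppression. Tailed and untagged protein levels will be compared before any claim of altered function.

For enzymes, we will test the need for catalysis by placing known inactivating substitutions in a suppressing construct and in the library plasmid. Lost rescue will be interpreted only after confirming that the mutant proteins accumulate.

The table will state the exact suppressing allele for each hit, and only genes that rescue intact and untagged will be listed as dosage suppressors.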